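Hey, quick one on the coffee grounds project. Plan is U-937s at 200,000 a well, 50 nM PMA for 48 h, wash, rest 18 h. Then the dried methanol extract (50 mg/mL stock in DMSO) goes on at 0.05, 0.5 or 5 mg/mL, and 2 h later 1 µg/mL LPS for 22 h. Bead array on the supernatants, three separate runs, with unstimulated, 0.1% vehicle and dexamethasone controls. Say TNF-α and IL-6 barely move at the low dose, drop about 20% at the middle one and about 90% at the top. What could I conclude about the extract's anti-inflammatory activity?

Start with how much DMSO comes along with each dose. From a 50 mg/mL stock, your three doses are dilutions of 1:1000, 1:100 and 1:10, so the cells get 0.1%, 1% and 10% DMSO for 24 h. Your vehicle control matches only the dose that does nothing.

That is easily enough to produce the whole pattern. A day in 10% DMSO disrupts membranes and will probably kill or detach much of the monolayer, with damage beginning before the LPS arrives. Those cells won't make much TNF-α or IL-6, so I'd expect a drop of around 90% with no extract at all. At 1%, most cells should survive, but DMSO can itself dampen LPS responses, plausibly by the 20% you describe. Dexamethasone would work normally throughout, and the bead array can't distinguish fewer cells from quieter ones.

The extract could also do harm at 5 mg/mL. Coffee phenolics can oxidize in medium to generate peroxide, and can bind proteins, including cytokines and assay antibodies. This is probably secondary to the solvent here, but could still matter once that is fixed.

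So you couldn't conclude that the extract is anti-inflammatory. The likeliest reading is solvent toxicity at the top dose, an effect inseparable from DMSO at the middle, and little activity at the one properly controlled dose. I'd hold DMSO constant in every well, at 0.1% if possible or up to 0.5% if the LPS response tolerates it. Your present stock then reaches 0.05 or 0.25 mg/mL, and going higher needs a stronger or aqueous stock. Measure surviving cells in the same wells by live/dead counting, since phenolics can reduce MTT directly, and spike cytokine standards into medium containing extract. A drop against matched vehicle, with cell numbers and spike recovery intact, would support real activity.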